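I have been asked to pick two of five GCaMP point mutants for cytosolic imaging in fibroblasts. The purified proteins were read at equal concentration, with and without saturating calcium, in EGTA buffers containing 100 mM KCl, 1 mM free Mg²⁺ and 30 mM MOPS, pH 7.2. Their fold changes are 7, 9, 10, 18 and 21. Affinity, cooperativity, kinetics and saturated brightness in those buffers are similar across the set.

The buffers already contain 1 mM free Mg²⁺, which is about the cytosolic level. Had they lacked it, I would remeasure before dropping anything, because magnesium can raise calcium-free fluorescence severalfold, by different amounts in different point mutants, while leaving the saturated signal alone. Here that contribution is already in every baseline, so I can rank directly by Fsaturated/Fcalcium-free. With the other properties similar, I will take the mutants scoring 21 and 18 into fibroblasts and compare them using ionomycin and a physiological agonist.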